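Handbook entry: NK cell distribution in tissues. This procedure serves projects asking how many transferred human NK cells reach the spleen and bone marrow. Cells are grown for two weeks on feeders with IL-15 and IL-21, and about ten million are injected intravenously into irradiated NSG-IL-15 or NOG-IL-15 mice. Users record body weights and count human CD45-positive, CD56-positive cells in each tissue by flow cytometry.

These cells leave culture highly activated. Injected directly, they can cause donor-dependent weight loss within 48 hours, removing animals before tissue collection.

1. Grow surplus cells, because numbers may drop during resting.
2. Irradiate on day 10. Start NOG-IL-15 mice at 0.9 Gy, because they tolerate radiation poorly; NSG-IL-15 mice can tolerate 1.5 Gy. Confirm the dose locally.
3. On day 12, wash the cells and reseed them without any cytokines, including IL-15. This is the essential step, since resting can prevent the reaction while preserving blood and spleen engraftment. Removing only IL-21 is not known to suffice.
4. On day 14, recount viable cells and confirm that CD69 is below that of an unrested aliquot, then inject.
5. Weigh before irradiation, at injection and daily, to catch early losses.
6. Include a closely monitored unrested group, because the effect of resting on marrow homing is unknown.

Evidence is sparse and laboratories report mixed outcomes. Pilot every donor against irradiation-only controls, and rest for up to four days if cell-related losses persist and viability allows.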